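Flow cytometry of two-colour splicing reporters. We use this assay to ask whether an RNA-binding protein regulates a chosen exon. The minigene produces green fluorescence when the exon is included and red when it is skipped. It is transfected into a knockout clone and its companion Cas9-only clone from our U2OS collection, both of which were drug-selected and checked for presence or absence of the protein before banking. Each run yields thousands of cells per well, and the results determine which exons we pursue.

The usual practice is to overlay the colour ratios of the two clones and drop any exon whose distributions coincide, but this assumes that the control contains a normal amount of the regulator. A selected clone can look healthy and test positive while making far less than parental cells. Exons that need more than that amount will then behave alike in both clones, and counting more cells only makes the misleading comparison more precise.

1. **Measure the control against parental U2OS before booking the cytometer.** Grow parental cells, several controls and the knockout together. Blot them beside serial twofold dilutions of parental lysate, correct for loading, and interpolate each clone's level. Everything else depends on this, because it defines the dose range being tested. Low expression in controls is thinly documented, so do not presume the answer either way.
2. **Choose controls near the parental level, and transfect parental cells in every run.** A low expresser can identify very sensitive exons but cannot rule out others.
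3. **Calculate green/(green + red) in reporter-positive cells.** First subtract background, compensate, and scale the channels with always-included and always-skipped reporters. Either colour alone also reflects plasmid uptake and expression.
4. **Run reporters for several established targets, and verify them by RT-PCR.** Fluorescence is indirect, and a lone positive may respond to traces of protein.
5. **Titrate the regulator into the knockout.** Confirm that the doses reach the parental level, allowing for the fraction of cells transfected. If parental cells differ from both clones, restoration of their ratio points to dosage over unrelated clonal changes.
6. **Repeat after acute knockdown in parental cells.** Banked clones may have compensated through other factors.
7. **Record the control's protein level with every negative.** Drop an exon when the control matches the parent, known targets respond and knockdown also shows no change. If the level is low or unmeasured, enter "No difference was detected between clones, and regulation at normal expression is still possible," and keep the exon on the list.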